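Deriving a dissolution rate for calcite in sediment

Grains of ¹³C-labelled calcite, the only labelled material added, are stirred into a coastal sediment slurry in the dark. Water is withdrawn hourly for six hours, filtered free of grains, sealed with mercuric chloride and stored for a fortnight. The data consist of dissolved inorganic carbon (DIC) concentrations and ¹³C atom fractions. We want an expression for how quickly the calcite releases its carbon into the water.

Fitting total DIC would wrongly count respiration as dissolution. Respired carbon carries approximately the natural ¹³C fraction x₀, whereas calcite carries fraction a. Releasing a concentration D therefore gives an excess E = [DIC] × (x − x₀) = D × (a − x₀), where x is the measured fraction.

Cells surviving mercury can inflate E during storage when labelled organic substrate remains, which makes frozen aliquots necessary for verifying substrate loss. Here the label is inorganic, so continued respiration leaves E essentially unchanged. Simply fit E against time and divide the slope by (a − x₀).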